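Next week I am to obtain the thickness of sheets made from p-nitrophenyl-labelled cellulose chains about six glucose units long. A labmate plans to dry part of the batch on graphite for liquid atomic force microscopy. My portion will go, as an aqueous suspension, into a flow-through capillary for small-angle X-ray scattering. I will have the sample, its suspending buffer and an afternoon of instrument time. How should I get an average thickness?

A well-matched buffer subtraction comes first, because the sheets' signal sits on top of scattering from the liquid and capillary. I will measure the actual suspending buffer in the same capillary as the sample.

I do remember that these chains, once dried and rehydrated for liquid atomic force microscopy, give poorly tracked round features on graphite and measurable sheets on mica, at similar heights. That is worth telling my labmate. My portion is never deposited or touched by a tip, however, so whatever causes that difference has no bearing on my curve. The ordinary procedure applies.

1. I will calibrate the scattering vector q with the instrument's standard and record the buffer.

2. I will mix the suspension gently, load it and collect a series of short exposures, followed by buffer again after cleaning. As usual, I will average only frames that agree.

3. I will normalise for exposure and transmission, average the images radially, and subtract the buffer to obtain the intensity I(q).

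4. I will repeat at a lower concentration, as I do for any suspension, to see whether interactions between particles affect the curve.

5. I will look for the range in which intensity falls roughly as 1/q², as expected for thin, wide sheets. Peaks from stacking would call for a stacked-sheet model.

6. For separate sheets, I will plot ln[q²I(q)] against q². The slope is −R², where R is the radius of gyration across the thickness. I will keep the fit to qR below about 1.

7. For a slab of uniform density, the thickness is √12 × R. I will carry the fitting uncertainty through that conversion.

I will keep the booking and report the average thickness in suspension, together with the slab model and fitting range.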